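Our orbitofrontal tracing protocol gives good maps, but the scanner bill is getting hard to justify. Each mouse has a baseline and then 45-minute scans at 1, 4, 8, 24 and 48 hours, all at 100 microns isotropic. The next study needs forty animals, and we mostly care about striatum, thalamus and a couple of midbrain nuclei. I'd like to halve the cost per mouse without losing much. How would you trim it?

I'd keep the baseline, 8 and 24 hour scans and drop the other three. Assuming the baseline also takes 45 minutes, that cuts scanning from 270 to 135 minutes per mouse and halves the setups, while keeping the resolution your midbrain nuclei need. The 8 hour scan should capture direct targets, even in the midbrain, which can then fade as a small injection empties. The 24 hour scan catches regions that keep gaining, such as substantia nigra reticulata, possibly supplied through the striatum. The 1 and 4 hour scans mostly show the injection site and the first arrivals, while 48 hours adds more transsynaptic spread.

Before committing, rerun your existing analysis using only those three scans, and compare effect sizes and between-animal variability in each ROI. If striatum has already plateaued by 8 hours, or other targets are fading, 4 hours may be the better early point. Your main losses are detailed transport kinetics and the early check on injection quality, so confirm that you can still recognize misplaced or leaky injections at 8 hours.

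Baseline plus 24 hours saves two thirds, but can understate early targets. Timing varies with dose and site, so use it only if your existing data show that every ROI holds its signal that long. If transport rate is the endpoint, keep 1, 4 and 8 hours plus baseline, since manganese can cross a mouse brain within a few hours, and move to 125 microns. With the same field of view and repetition time, a 3D scan then takes about 29 minutes with better signal to noise, although small nuclei suffer more partial volume. Downsampling your current images will show whether that matters. I'd give up the baseline last, because it corrects for each animal's native contrast.

Ask how the facility bills, too, since shortening a scan saves nothing if you pay by the whole hour. Stagger injections so that mice run back to back at the correct intervals, and prepare the next animal on a second bed while one is scanning. Mix experimental groups within each day so that scanner drift cannot look like a group difference.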